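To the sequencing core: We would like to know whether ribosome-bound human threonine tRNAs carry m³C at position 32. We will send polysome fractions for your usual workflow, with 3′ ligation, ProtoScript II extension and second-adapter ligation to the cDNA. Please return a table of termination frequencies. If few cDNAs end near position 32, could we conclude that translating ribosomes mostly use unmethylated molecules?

Thank you for the request. The usual fear is that truncated products will be missing from the library, but ligating the second adapter to the cDNA retains them.

Your inference does, however, depend on an enzyme failing in the way expected of its type. Family reputation is a weak guide to what happens at a specific obstacle. When an enzyme passes something it was supposed to halt at, an assay that counts halts reports that nothing was there.

In your experiment, methylated tRNAs can yield long cDNAs with a wrong base at position 32. A termination table would count all of these as unmodified. You would underestimate m³C, and might credit ribosomes with a preference they do not have.

ProtoScript II is derived from M-MuLV, yet it reads through m³C and misincorporates heavily. It can even stop less often than the famously error-prone HIV-1 RT, though we do not know why. We suggest keeping the enzyme and scoring mismatches. Please send input RNA as well as the fractions. We will treat part of each with AlkB D135S for two hours at 25 °C, then extend in the supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C and 16 hours at 35 °C. You will receive non-C calls divided by coverage, and can compare the AlkB-sensitive signal between polysomes and input as a relative measure of methylation.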